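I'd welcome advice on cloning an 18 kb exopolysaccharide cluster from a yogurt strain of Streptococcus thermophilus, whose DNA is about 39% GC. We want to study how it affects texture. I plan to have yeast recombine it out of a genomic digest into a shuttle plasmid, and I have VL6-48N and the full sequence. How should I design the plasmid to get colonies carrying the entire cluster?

The usual design places 50 bp hooks between the ADH1 promoter and URA3, but some targets then give no clones, and the gap's limit of about 130 bp rules out long hooks. Long arms alone can leave mostly empty vector.

Combining 1 kb arms with counter-selection overcomes this for closely related Streptomyces clusters. The benefit isn't established for other genera or low-GC DNA, so I would try it alongside hooks.

Amplify 1 kb from each boundary, within one restriction fragment and in genomic order and orientation. In a backbone lacking URA3, put these on either side of the complete promoter–URA3 cassette. Leave just a short linker with a unique site between promoter and gene, and linearize there. Rejoined vector makes cells sensitive to 5-fluoroorotic acid, whereas capture replaces the cassette.

Transform equal amounts of the two vectors, say 0.2 µg, each with 2–4 µg of the same digest and the same spheroplast batch. Select for the backbone marker on 1 mg/ml of the drug. Count colonies that are PCR-positive at both ends and the middle, and adopt the design that delivers more.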